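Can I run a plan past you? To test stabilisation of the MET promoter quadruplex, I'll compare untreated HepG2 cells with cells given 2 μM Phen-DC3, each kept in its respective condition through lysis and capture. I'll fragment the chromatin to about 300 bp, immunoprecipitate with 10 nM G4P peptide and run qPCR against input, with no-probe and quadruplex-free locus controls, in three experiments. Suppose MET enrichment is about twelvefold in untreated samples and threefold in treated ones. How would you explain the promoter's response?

Your readout depends on a quadruplex being both folded and accessible, so consider what Phen-DC3 does besides stabilising it. It stacks on the outer guanine quartets, which are also the surfaces recognised by the RHAU-derived binding segments of G4P. Because you keep it present through capture, you have 2 μM ligand competing with 10 nM probe. Both bind quadruplexes with roughly nanomolar affinity, so a 200-fold excess could readily block most capture. Chromatin and tube walls will take up some ligand, but they would have to remove nearly all of it to make competition negligible. Losing roughly three quarters of the recovery is well within reach.

Your controls would not expose this. Input corrects for the amount of MET DNA, while the no-probe and quadruplex-free controls measure background sticking. None tests whether G4P can capture a folded, ligand-covered site. Lysis and fragmentation can also let DNA fold or unfold, and the ligand is present during those steps in only one arm. However, ligand-assisted folding would tend to raise the treated signal, so it is a poor explanation for this fall.

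A real loss of promoter quadruplex, perhaps through altered transcription or nucleosome occupancy, is possible. It requires an additional cellular response, though, whereas competition follows directly from your buffer composition.

I would read the drop from twelvefold to threefold as most likely reflecting Phen-DC3 masking the quadruplex from G4P. It establishes neither unfolding nor stabilisation in cells. Split untreated chromatin and add 2 μM Phen-DC3 to one half only during capture, ideally including a pre-folded quadruplex spike-in. A similar drop would show that competition is sufficient. Washing out the ligand may help, but tightly bound molecules can persist, so test stabilisation separately by circular dichroism melting or polymerase stop assays, and use chemical footprinting for folding in cells.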